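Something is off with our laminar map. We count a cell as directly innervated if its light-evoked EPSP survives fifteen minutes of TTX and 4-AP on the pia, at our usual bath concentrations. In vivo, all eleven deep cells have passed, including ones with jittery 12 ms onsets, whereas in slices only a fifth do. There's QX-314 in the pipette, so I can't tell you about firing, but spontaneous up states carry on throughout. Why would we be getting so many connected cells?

Most likely the TTX isn't reaching the deep layers at a blocking concentration. Up states depend on network spiking, so their persistence tells you that neurons are still firing and can relay your light response. Bath concentrations, typically around 1 µM, are diluted and cleared on the way down from the pia. Any 4-AP reaching unblocked tissue makes relays easier still. Slices do lose some connections, but jittery 12 ms onsets alongside ongoing up states look polysynaptic, so treat all eleven cells as unclassified.

Next time, apply TTX alone at 1 mM, about a thousand times the bath concentration, while watching breathing. Less may work, but the minimum is uncertain. Open the dura, keep agar and clot off the surface, and refresh the pool regularly. Allow up to 20 to 30 minutes and judge by the endpoint: up states should stop.

Use the same 2 ms pulses before and after, at about 20 mW in a 400 µm spot, and count a cell if its EPSP survives the block. In vivo, light this strong presumably releases transmitter without spikes, so direct responses should persist without 4-AP, though weak ones may be missed. If a known direct input fails, check illumination and expression before trying 5 to 10 ms pulses or adding around 1 mM 4-AP with TTX still present. Drugs can slow responses, so use the predrug latency for comparisons, expecting direct onsets within about 5 ms.

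Because QX-314 hides the patched cell's spikes, the quickest way to verify the dose is one pilot with an extracellular electrode at your deepest recording depth. Time how long spontaneous and light-evoked multiunit firing take to disappear. Plan on one tested cell per animal afterwards, since washout is slow.

If you can't get a block within the life of a recording, deliver TTX at a lower concentration through a second pipette within a couple of hundred micrometres of the cell, with a dye to check spread. Failing that, base the map on slices and report the in vivo data as functional responses. Recheck your superficial cells against the same standard, because a drug gradient can itself produce a convincing laminar pattern.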